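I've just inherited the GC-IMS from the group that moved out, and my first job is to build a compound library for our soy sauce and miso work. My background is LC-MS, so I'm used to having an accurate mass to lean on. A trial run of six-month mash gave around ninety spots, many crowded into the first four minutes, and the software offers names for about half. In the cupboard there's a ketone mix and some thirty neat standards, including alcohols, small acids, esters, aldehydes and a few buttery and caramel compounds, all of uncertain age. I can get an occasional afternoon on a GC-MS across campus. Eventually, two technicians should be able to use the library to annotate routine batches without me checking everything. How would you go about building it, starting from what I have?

I would build a small library from standards run on your own instrument, aiming first for 20 to 30 dependable compounds. Without accurate mass, your evidence is retention index plus drift time relative to the reactant ion peak, confirmed by spiking. Treat the software's names as suggestions.

Fix the method first. Try 1 g of sample for 15 minutes at 40 °C, holding the carrier at 2 mL/min for about five minutes before ramping to spread the early spots. Compare fivefold and tenfold dilutions in brine, since ethanol can suppress its neighbours. If crowding persists on a nonpolar column, consider wax now, which also suits acids better.

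Replace the ketone mix, because every index depends on it, and check that it brackets your peaks. The other standards will mostly do for identification, though aldehydes oxidise and buttery compounds can dimerise. Spend your first GC-MS afternoon checking them in mixtures, and later ones on SPME of mash and miso, using a similar column phase, to choose what to buy next.

Run each standard alone at roughly 0.1, 1 and 10 mg/L, going higher for acids, with blanks between. Never inject neat headspace, as it lingers. Record monomer and dimer positions, since your ninety spots represent fewer compounds, then spike both products to confirm that the existing spot grows. Watch for mixed dimers from coeluting compounds, which look like new substances. Caramel furanones may barely appear and are better measured by LC.

On a 5% phenyl column, ethyl acetate and diacetyl can mimic acetic acid while the acid itself goes undetected. Some setups resolve all three, so compare those standards early. Assay the acid separately, then double it by spiking at matched pH. If its supposed spots do not grow, it probably does not explain them. If diacetyl overlaps the acid, try wax or, if your hardware allows, a drift tube near 120 °C.

Grade entries as confirmed by spiking, tentative or numbered unknown, each with a reference image and known interferences. Set windows from repeats over several days, starting around 10 index units and 0.01 in relative drift time either side.

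Have the technicians run a blank, the ketones and a frozen pooled QC with every batch, referring only failed QCs and ambiguous matches to you. You can hand over once both independently annotate ten samples and agree with your assignments.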